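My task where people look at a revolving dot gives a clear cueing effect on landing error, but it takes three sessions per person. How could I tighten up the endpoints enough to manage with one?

My best bet is to slow the dot, since timing variability turns into position scatter in proportion to speed. At 8° and 1 rev/s, 20 ms of uncompensated jitter adds 1° of error. Saccades also land inside the orbit and vary more in amplitude, even at speeds that are easy to track attentively. To replace three sessions with one, you need to cut the trial-to-trial standard deviation by about 40% while keeping the effect, which will probably take several changes together.

Start with your existing data, where improvements cost nothing:

- Split the error into radial and angular components, and use the one that carries the effect, so noise in the other doesn't dilute it. A radial effect may reflect saccade programming rather than perceived position.
- Measure error relative to the dot's position at saccade onset, and correct for starting gaze offset if the tracker has drifted.
- Model each person's biases with target angle, rotation direction and latency. If the cue changes latency, report results with and without that adjustment, since it could remove part of your effect.
- Use primary saccades only, excluding blinks, latencies below about 100 ms and starts more than 1.5° from fixation. Keep short saccades, since dropping them hides undershoot.

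Then adjust the task:

- Try about 20°/s along the path if you're currently faster, with a small, high-contrast dot. That's 0.8 rev/s at a 4° radius, 0.4 at 8° or 0.26 at 12°. This scaling is approximate, so check that saccade amplitude reaches about 85% of the radius.
- Use a chin and forehead rest, validate to under 0.5°, and recheck every 50 to 80 trials.
- Start each trial on stable fixation, and requeue failed trials later in the block.
- Drop inessential conditions and shorten dead time. At 3 seconds per trial, 600 trials fit comfortably into an hour with breaks.

Pilot your current speed against a slower one in three or four people, and compare the cueing effect divided by the standard deviation. Tighter endpoints alone can mislead, because an easier task may also shrink the effect.

Before changing anything, rerun the analysis on first sessions only. If you need a group effect, one session each from more people may already be enough. If you need reliable individual estimates, two sessions may be the realistic minimum.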